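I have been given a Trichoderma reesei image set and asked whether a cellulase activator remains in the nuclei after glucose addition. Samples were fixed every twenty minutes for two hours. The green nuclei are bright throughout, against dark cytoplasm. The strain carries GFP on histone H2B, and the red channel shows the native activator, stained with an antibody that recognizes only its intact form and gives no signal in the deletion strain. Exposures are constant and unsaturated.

Steady green nuclei would worry me if GFP were fused to the activator, because the tag can outlive its partner and apparently remain nuclear. I would then need a time-matched blot separating fusion from free GFP. Here, though, GFP sits on a histone and only marks the nuclei. My measurement comes from antibody bound to the intact activator, so leftover GFP cannot inflate it. I will draw nuclear outlines in green, measure red intensity within them, subtract the deletion strain's background, and plot the mean for each culture against time.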